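How can a careful measurement miss most of what you wanted? In crabs, a molting hormone is stored in small patches of a delicate organ. Those patches tear away easily, especially around the molt. Assay the remaining tissue and the hormone seems to have been released, although it may just have been left in the animal.

Now consider serum. Analysts add solvent to precipitate its proteins, then measure metabolites in the liquid. The signals are often weaker than when the serum is acidified first, probably because protein-bound metabolites go out with the pellet. Acidifying the finished extract brings nothing back.

What links these cases is that location or attachment seems to decide what reaches the instrument. Try that idea on a culture plan.

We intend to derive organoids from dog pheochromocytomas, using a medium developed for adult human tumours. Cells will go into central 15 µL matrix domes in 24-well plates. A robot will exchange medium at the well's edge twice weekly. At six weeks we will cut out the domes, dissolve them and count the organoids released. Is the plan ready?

Cutting out a dome is a dissection, and it could leave the richest patch behind. Each medium exchange, like discarding the pellet, could remove something that no later step restores. We might then declare that dog tumours hardly form organoids.

There is a specific reason for suspicion. In adult human cultures, organoids can appear outside the dome from about day 14, while cells within it form a web that contracts into a separate dense cluster. Whether dog cells do this needs checking.

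So revise the plan to cover the whole well. Tile it at 4× at plating and every week. Until you know where organoids grow, feed by hand from a clear spot and inspect what you withdraw. At harvest, collect the medium and floor rinse first, dissolve the dome afterwards, and keep dense clusters out of the count.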